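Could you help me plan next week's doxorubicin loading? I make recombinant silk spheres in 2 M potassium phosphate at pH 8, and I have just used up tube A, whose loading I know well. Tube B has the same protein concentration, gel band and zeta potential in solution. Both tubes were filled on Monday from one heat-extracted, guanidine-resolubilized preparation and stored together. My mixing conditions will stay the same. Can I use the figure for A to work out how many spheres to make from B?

Yes, use your existing figure. Solution readings can mislead when purification routes differ, because acid-extracted silk that skips guanidine can be less negative when dissolved yet form more negative spheres that hold more doxorubicin. Your tubes contain the same preparation, so there is no route difference to investigate and no reason to reprocess either one. Divide the drug mass you need by your established loading per milligram, and make that mass of spheres with your usual allowance for losses. Load them as before and record the routine supernatant reading.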